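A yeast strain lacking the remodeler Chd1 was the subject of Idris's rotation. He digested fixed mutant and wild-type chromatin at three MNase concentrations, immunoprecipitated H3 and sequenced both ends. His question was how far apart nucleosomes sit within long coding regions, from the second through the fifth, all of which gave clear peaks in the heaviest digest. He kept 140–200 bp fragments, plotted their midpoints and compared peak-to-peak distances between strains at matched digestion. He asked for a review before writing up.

Idris's analysis suits his question. A mononucleosome size window becomes misleading when someone reads a trough, typically at a promoter, as an absence of histones. Fragile particles are cut to less than 140 bp by even slight digestion and drop out of that window. Finding them takes a separately normalized short-fragment profile from the lightest digest, followed by a check that the signal fades.

Here, every nucleosome being measured survives the heaviest digest as a full-length particle. These are ordinary gene-body nucleosomes, and his conclusion rests on where their peaks lie. He makes no claim about an apparently empty stretch. Short fragments at these positions would mostly be breakdown products of the same particles, with midpoints that locate the centers less precisely.

He should proceed with the 140–200 bp midpoints. For each strain, he can regress peak position on nucleosome number and take the slope as the repeat length. Keeping digestion matched is sensible, and the write-up should show agreement between replicates and describe the spacing as a population average.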